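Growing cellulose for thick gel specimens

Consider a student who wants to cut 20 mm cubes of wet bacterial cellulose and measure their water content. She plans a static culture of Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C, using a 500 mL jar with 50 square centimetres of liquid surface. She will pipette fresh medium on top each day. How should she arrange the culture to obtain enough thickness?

She should fasten stainless steel mesh at the meniscus before growth begins and keep it there. A free pellicle is submerged by daily additions as shallow as 1 mm, producing stacked sheets whose cubes would fall apart. A supported pellicle thickens as one body.

The aperture to use is 1 mm. Fine 0.18 mm mesh gives no adhesion, whereas coarse 2 mm mesh holds so firmly that more cellulose is lost on removal.

After the first pellicle forms, she adds 5 mL daily. Growth is slightly below 1 mm per day, so she leaves 4 cm of headroom and peels off the slab after about four weeks.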